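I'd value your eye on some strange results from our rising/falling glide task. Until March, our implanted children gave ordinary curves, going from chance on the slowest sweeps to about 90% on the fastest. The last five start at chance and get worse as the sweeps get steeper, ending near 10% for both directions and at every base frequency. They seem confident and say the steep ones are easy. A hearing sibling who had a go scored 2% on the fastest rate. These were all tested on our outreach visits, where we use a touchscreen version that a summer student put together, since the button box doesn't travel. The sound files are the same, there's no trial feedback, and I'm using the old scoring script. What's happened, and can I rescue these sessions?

Almost certainly the touchscreen's responses are reversed relative to what your scoring script expects, and the sessions should be recoverable. Scoring 2% with two choices takes excellent discrimination, so your sibling really got 98%, and the implanted children about 90%.

To confirm it, run ten trials on the unchanged outreach version, pressing up for five and down for five, and compare the raw log with one from the button box. Listen to the sweeps as you go.

- Most likely the response codes are swapped, perhaps because the buttons changed sides. Recode the responses.
- If the codes match, check whether rising files are logged as falling, and correct the stimulus labels from the filenames.
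- If both are right, check whether the pictures or instructions taught the opposite mapping, and recode to match what the children were told.

Keep the original files, apply the correction in a documented script to every session run on that version, and refit. The curves should climb from chance to about 90% again. Recode trial by trial, since subtracting scores from 100 would count any timeouts as correct. Without feedback, the children had no reason to change strategy, so I'd only retest if you can't establish which mapping a child used.

Before the next visit, fix the app and add a few easy opening trials that alert the tester if most are scored wrong.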